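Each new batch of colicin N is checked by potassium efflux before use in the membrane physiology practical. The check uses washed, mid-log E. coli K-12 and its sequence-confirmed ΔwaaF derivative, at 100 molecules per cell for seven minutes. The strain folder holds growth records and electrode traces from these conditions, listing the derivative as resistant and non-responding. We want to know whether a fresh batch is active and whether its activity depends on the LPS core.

The deleted gene encodes a backbone transferase, which adds the second heptose before any core glucose can be attached. Controls become doubtful when they only lack a precursor supplier, such as GalU, or were chosen from growth alone. This one blocks assembly directly and is already validated by efflux, so use the usual two-strain comparison.

1. Suspend about five billion cells in 6 ml of low-salt buffer at 37°C, because high salt interferes with LPS binding.
2. Allow about five minutes for potassium uptake, so that the cells have a pool to release.
3. One minute after the baseline settles, add 0.83 pmol of colicin, which gives the stated dose. Record every five seconds to capture the initial slope.
4. Zero at addition and subtract each strain's untreated trace to remove drift.
5. Complete three independent runs to check reproducibility. Accept the batch if the parent responds as usual and ΔwaaF matches its untreated control, since that shows core-dependent activity.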